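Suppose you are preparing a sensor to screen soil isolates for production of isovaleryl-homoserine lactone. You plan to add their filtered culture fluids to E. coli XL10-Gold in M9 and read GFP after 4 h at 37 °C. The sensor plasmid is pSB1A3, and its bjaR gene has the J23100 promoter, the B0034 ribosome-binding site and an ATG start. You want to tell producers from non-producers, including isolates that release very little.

The telling feature is B0034, which adds strong translation to an activator gene that is already heavily transcribed.

**1. Why would this design separate the isolates poorly?**

At such high expression, BjaR activates the GFP promoter even when no lactone is present. Non-producers therefore give bright wells, and even a saturating sample reads only three to four times higher.

**2. Which single change helps most, and does it sacrifice brightness?**

Exchange the B0034 before bjaR for B0033, preserving the ATG and the reporter's own ribosome-binding site. Brightness actually improves: induced wells give around four times the signal, while blanks give around a tenth of the leak. Lower BjaR production is responsible for both, though how it raises the signal is unresolved.

**3. What else does a search for weak producers require?**

It requires recovering sensitivity, since B0033 roughly quadruples the dose needed for a half-maximal response. The S107R substitution in BjaR divides that dose by about six, bringing it under 1 nM with the contrast intact. Run the screen with B0033 and S107R together.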